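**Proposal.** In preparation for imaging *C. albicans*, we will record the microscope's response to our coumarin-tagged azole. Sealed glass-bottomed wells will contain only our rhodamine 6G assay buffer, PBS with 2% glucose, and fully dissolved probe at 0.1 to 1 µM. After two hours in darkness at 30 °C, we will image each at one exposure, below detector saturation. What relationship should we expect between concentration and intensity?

**Review.** Reusing one dye's buffer for another gave me pause, since the medium can decide whether a probe accumulates. This azole leaves *C. albicans* unlabelled in PBS, even with glucose, probably because uptake needs growth. Long exposures can also raise its uptake, probably by permeabilising membranes.

Both effects require cells, however, and these wells have none. The fluorescence comes straight from dissolved probe, which nothing has to take up or retain through a wash. At these low concentrations, expect intensity above the buffer blank to rise roughly in proportion to concentration. Proceed with the buffer and timing as proposed.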